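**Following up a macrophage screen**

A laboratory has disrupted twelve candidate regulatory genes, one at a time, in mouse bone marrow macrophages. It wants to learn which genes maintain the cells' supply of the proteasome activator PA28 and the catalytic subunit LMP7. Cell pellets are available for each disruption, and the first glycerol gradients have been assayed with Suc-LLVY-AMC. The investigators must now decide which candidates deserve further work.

Blot every sample for both PA28 and LMP7, including those with normal activity. Choosing candidates by cleavage alone can discard the very cells being sought.

Although PA28 strongly stimulates purified cores, its removal can leave the macrophage gradient peak almost intact. One untested explanation is that 19S-capped particles dominate the signal. When LMP7 is absent, standard β5 takes its place and cleaves the same substrate. Reports disagree on whether activity then falls, holds or rises, and the reason is unknown.

Before screening, therefore, take wild-type, PA28-deficient and LMP7-deficient cells through the whole procedure. Set thresholds from their separation and replicate scatter, without assuming a direction or fold change.

Freeze and thaw the cells in low-salt buffer containing 2 mM ATP, about 1 mM MgCl2 and 10% glycerol. Reserve lysate for blotting, load equal protein onto 20–40% glycerol gradients containing ATP and magnesium, and spin at 280,000 g for 20 hours. Incubate fractions with about 100 μM substrate for 30 minutes at 37°C. Locate the control peak, expected near 31–33% glycerol, and divide each sample's summed peak activity by the control sum.

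Probe the reserved lysate for LMP7 and PA28β. The latter is a reasonable marker, although it may miss selective PA28α loss or failed docking. Weak PA28 with a nearly normal peak indicates PA28 depletion, while a clear fall in both suggests an additional defect. Judge LMP7 by its band. Because inhibition or fewer cores can also reduce cleavage, check shortlisted candidates with core α-subunit blots, and examine assembly on native gels probed for α4, Rpt6 and PA28β.

Evidence for the PA28 gradient behavior is thin, and results across laboratories are mixed, so confirm it with your controls. Partial or acute depletion may behave differently from a knockout, and other assays may respond to PA28 loss.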